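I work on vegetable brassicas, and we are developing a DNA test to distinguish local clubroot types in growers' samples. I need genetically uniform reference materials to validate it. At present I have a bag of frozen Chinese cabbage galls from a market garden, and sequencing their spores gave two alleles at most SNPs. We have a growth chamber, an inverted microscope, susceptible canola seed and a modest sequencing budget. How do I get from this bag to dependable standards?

Build each standard from the spores inside one intact host cell. Picking single spores sounds safer, but the great majority of those inoculations fail. A cell holds thousands, usually infects, and generally gives a nearly pure isolate, probably because a single genotype dominates it.

The evidence comes from one laboratory's fresh canola galls. Frozen tissue and Chinese cabbage are untested, so begin by moving to canola, bearing in mind that this passage could lose some types.

1. Inoculate susceptible canola with your material and grow it for about five weeks at 20°C. Harvest when sections show densely packed mature spores, before decay. Set aside tissue for parental DNA.
2. Chop the galls into protoplast buffer with 1% cellulase and 0.5% pectolyase. Shake gently in the dark at room temperature for 90 minutes.
3. Under the microscope, collect spore-filled cells with crisp outlines. They will retain their original shape. Discard any that leak or show internal boundaries, which indicate multiple cells.
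4. Move each through fresh water drops until you see no free spores. This matters because loose spores come from the whole mixed gall.
5. Vortex each cell gently with small beads in 100 µL of water for about 12 minutes.
6. Apply each suspension to three six-day-old susceptible seedlings in a separate pot. Harvest five weeks later.
7. Screen every isolate with SNP markers that are mixed in the parent, which saves sequencing obvious failures.
8. Sequence purified spores from the parent and remaining isolates to about 40× or more. Filter them identically, requiring depth of at least 10 and a minor-allele frequency of at least 5% for a mixed call.
9. Divide mixed SNPs by all called SNPs. Keep isolates at about 1% or below, and re-isolate the rest.

Retain several distinct isolates, because one cannot represent the garden. Label them nearly pure rather than clonal, as rare genotypes may escape sequencing and still register in a sensitive assay.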